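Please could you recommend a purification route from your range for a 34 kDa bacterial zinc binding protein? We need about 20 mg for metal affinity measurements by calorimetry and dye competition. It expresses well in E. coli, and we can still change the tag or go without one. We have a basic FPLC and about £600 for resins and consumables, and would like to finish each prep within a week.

I'd use a cleavable Twin-Strep tag, followed by tag removal and gel filtration. I don't have a product range or live prices, so these are general recommendations to get quotes for. Avoid a His tag if you can, because it binds zinc and nickel columns can contaminate your protein with metal.

Start with 2 L of culture and a 5 mL high-capacity Strep-Tactin XT column. Load clarified lysate in 50 mM Tris, 150 mM NaCl, pH 8, wash, and elute with 50 mM biotin. Run it in two batches if capacity is limiting. Cleave overnight at 4 °C with TEV protease at about 1:50 by mass, then polish on a preparative Superdex 75 or equivalent. Allow four or five days from harvest, including metal removal.

The affinity column and consumables should be near your budget, but a new preparative sizing column would exceed it, so borrow one or polish by ion exchange. If expression is very strong, going untagged is cheaper and equally suitable: use a 5 mL Q column for an acidic protein or SP for a basic one, with a 0 to 500 mM NaCl gradient, then phenyl hydrophobic interaction chromatography. Expect to spend longer optimising the first prep.

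Either way, the protein may purify with metal bound. Dialyse against 5 to 10 mM EDTA, testing a small portion for precipitation first, then remove the EDTA thoroughly by desalting and dialysis into Chelex-treated HEPES and NaCl. Leftover EDTA will distort both assays. Use plasticware, and choose a little TCEP if you need a reductant, since DTT binds zinc.

Aim for 30 mg to allow for losses, check residual metal by ICP-MS or a PAR assay on denatured protein, and save the final dialysate for making your zinc titrant.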